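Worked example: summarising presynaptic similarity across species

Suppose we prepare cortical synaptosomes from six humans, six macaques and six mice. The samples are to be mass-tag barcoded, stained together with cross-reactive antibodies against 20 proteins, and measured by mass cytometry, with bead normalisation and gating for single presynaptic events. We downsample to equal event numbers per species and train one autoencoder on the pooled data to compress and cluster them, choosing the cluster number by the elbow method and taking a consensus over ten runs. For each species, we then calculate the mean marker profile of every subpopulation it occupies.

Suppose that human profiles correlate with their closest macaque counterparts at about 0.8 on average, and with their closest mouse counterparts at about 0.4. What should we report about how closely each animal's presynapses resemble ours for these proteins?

I'll start with the antibodies, since they could report epitope fit as well as protein abundance. Cross-reactive does not guarantee equal binding, and a pooled autoencoder could separate species on that basis. Weaker binding in mouse would also push the result in the observed direction. How much would I need? Uniformly weaker staining would leave a correlation essentially unchanged, so the errors must be marker-specific. As a rough calculation, independent errors would need about three times the variance of the existing profile to drag 0.8 down to 0.4. That means large distortions across the panel or a few nearly failed antibodies. With generally well-conserved synaptic proteins and cross-reactive reagents, I think modest distortion is likelier. The correlations also use measured marker means, and each human cluster can take its best mouse match, so separate clustering does not itself force a low score.

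Next I consider what the handling does besides its job. Homogenisation selects terminals that reseal, fixation can mask epitopes, permeabilisation can extract proteins, and barcodes and tube walls can add background or lose particles. But shared staining exposes all species to the same conditions, and bead normalisation addresses detector drift. Directly metal-labelled antibodies also avoid an anti-mouse secondary binding endogenous immunoglobulin. Human postmortem delay is not shared, but it affects the reference in both comparisons and has no obvious reason to create such a large macaque advantage.

I would report that, for these 20 proteins as measured, human cortical presynaptic subpopulations resemble macaque ones considerably more closely than mouse ones, with mean best-match correlations of about 0.8 and 0.4. I'd show that the ordering holds when each marker is omitted in turn, and note that binding differences may affect the exact values. These are profile correlations for this panel, so I wouldn't translate them into macaques being twice as similar.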